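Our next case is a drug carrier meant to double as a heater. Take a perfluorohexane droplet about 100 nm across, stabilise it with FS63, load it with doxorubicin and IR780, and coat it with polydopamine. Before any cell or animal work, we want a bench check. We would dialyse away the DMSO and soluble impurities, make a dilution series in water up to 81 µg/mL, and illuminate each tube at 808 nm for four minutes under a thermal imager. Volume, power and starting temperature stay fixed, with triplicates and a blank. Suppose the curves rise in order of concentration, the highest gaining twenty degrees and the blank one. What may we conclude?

I start with what this test was built for: stable absorbers, such as gold or carbon particles, dispersed in water. It relies on the material staying suspended, keeping its phase and continuing to absorb. A volatile droplet carrying a fragile dye deserves a check on those points.

Could the core boil? Perfluorohexane boils at about 56 °C, and a twenty-degree rise from room temperature reaches only about 45 °C. Confinement in a 100 nm droplet makes vaporisation harder still, and particles this small shed heat too quickly to run much hotter than the water under ordinary continuous illumination. Even a few bubbles would not create heat without an absorber. Nor should settling matter over four minutes at this size.

Could the absorber fade? IR780 does photobleach, but polydopamine absorbs at 808 nm and is much more stable. Bleaching would flatten the curves or weaken a second exposure, so it cannot explain away the rise observed. It matters only if I want to claim repeatable heating.

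I also wonder whether water misrepresents a biological medium. Salt and protein can change aggregation and shift the dye's spectrum, but polydopamine's absorption is broad, and medium has nearly the same heat capacity as water. I would expect a modest change in magnitude, with the effect intact. Here every tube shares the same solvent, dialysis has removed the DMSO, and the blank shows that water and tube account for only one degree in twenty.

So I would conclude that the formulation converts 808 nm light into heat in a concentration-dependent way, giving about nineteen degrees above the blank at 81 µg/mL in four minutes at this power and volume. It passes the bench check and justifies cell work. The result belongs to the whole particle, and does not apportion the heat between dye and coating or predict the temperature reached in tissue.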